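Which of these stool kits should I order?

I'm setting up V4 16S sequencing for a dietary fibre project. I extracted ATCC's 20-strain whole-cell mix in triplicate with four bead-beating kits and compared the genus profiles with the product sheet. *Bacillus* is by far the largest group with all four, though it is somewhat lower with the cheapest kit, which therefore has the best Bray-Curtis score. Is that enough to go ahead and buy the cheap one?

Not yet. That product can yield about five times its nominal 6% *Bacillus*, even with good kits, so your score may reward a quirk irrelevant to stool.

Extract another supplier's whole-cell mock, such as Zymo's, with all four kits in duplicate. If they recover its genera within roughly threefold of the expected shares, adjusted for 16S copy number, rank them on that mock. Report the shared ATCC distortion, but leave it out of the ranking. The excess is unexplained and thinly documented, so try *Bacillus* qPCR and another lot if you can.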